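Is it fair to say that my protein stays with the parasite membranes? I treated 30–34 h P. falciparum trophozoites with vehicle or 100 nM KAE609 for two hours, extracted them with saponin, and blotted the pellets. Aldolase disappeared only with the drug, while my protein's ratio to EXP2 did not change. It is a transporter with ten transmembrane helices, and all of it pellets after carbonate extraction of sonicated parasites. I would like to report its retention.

Yes, go ahead. A surviving band at 100 nM is ambiguous for a soluble protein, which might be cytosolic yet need 1 µM KAE609 to escape, even once aldolase is gone. Your transporter is embedded in the bilayer and has no detectable soluble pool, so incomplete drainage of the cytosol cannot explain its band.

Divide the treated transporter/EXP2 ratio by the vehicle ratio and report that value as retention, as expected for an integral membrane protein. Identifying which membrane it occupies would require imaging with compartment markers.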